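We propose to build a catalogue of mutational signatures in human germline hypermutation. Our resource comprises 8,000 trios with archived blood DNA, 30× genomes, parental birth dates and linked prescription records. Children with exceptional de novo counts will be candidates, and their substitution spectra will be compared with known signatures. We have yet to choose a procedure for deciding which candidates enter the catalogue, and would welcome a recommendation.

Reviewer's comment. Admission will depend on a large difference between two samples. A difference alone doesn't reveal which side changed, and a single loss on one side can masquerade as hundreds of separate gains on the other.

In these trios, the single loss would be a deletion in a clone that has overrun a parent's blood. The apparent gains would be the child's inherited variants across that interval. The most impressive entries in the catalogue could thus be spectra of old family variation, attributed to a mutational process in the parent.

Such deletions account for many extreme counts and survive standard quality control, so I recommend making genomic distribution the first admission test. Select outliers after adjusting for both parents' ages, and draw a chromosome map of each child's calls. Where one interval holds the excess, compare both parents' heterozygosity there with that of the cohort. Do not insist on reduced coverage, since copy-neutral loss should have the same effect. Reject candidates whose count becomes normal when the affected interval is masked, and rerun the selection without them. Extract germline signatures only from dispersed excesses that phase significantly towards one parent, relative to the normal paternal share of about 77%.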